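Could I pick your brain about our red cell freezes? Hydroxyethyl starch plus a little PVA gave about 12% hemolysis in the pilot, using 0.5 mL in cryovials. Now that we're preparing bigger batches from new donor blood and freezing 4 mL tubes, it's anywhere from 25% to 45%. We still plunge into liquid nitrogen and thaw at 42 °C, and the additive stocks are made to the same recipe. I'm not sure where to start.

My best bet is the change in volume. A 4 mL tube cools and warms much more slowly than 0.5 mL, and red cells in hydroxyethyl starch need both steps to be fast. Slow warming also gives ice time to recrystallize. Try freezing in a flat cryobag, held between metal plates in a layer about 2 to 3 mm thick, and thaw with constant agitation in a large bath.

Next I'd suspect the blood, since donor, storage age and washing all affect fragility. Use cells of similar age and check hemolysis before freezing. Bigger batches can also change hematocrit, mixing and waiting time, so match the pilot's final concentrations and remix between tubes.

To separate these, split one batch into 0.5 mL and 4 mL samples in triplicate, with an unfrozen control, ideally for two donors. If the small vials return to about 12%, it's heat transfer. If both sizes are poor, look at the blood and preparation. Measure supernatant hemoglobin against a fully lysed sample of each batch.

Move samples from nitrogen to the bath within seconds, a few at a time, because warming in air or crowding the bath could explain much of your scatter. If bags aren't practical, freeze 0.5 mL aliquots and pool them after thawing.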